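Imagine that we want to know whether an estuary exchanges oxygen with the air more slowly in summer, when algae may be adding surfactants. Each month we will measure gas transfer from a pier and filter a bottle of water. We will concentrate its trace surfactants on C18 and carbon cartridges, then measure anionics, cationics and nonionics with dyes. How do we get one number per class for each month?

The natural move is to combine both eluates and dry them together, but there is at least one estuarine water where this lowers every class's reading compared with separate assays. Sometimes the cationics disappear entirely. If that happened at our pier, we might dismiss a class that was there all summer. So dry each eluate in its own vial, redissolve it, and run all three dye assays on each. Subtract the blanks and add the two results for each class. Those sums are what we will plot against oxygen transfer.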